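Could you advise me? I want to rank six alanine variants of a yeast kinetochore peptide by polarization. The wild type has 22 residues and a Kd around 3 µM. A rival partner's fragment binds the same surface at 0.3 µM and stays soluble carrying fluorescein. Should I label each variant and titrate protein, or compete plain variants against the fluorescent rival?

Your first design combines two alterations in each molecule, a mutation and a label. Labels have effects of their own, which can magnify or conceal the change under study. A bulkily tagged Toxoplasma kinase, probably already hampered by its tag, can seem irrelevant to movement because removing it does no further harm.

Likewise, a dye that reduced your peptides' solubility or binding could make damaging and harmless substitutions look alike. These weak binders would also consume much protein.

Label only the rival, since a tracer needn't be the peptide under study. Measure its Kd and add enough protein to bind half. Titrate unlabelled wild type to about 60 µM as your displacement control, going higher for weakened variants. Fit the full competitive equilibrium, because IC50 overstates the inhibition constant.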